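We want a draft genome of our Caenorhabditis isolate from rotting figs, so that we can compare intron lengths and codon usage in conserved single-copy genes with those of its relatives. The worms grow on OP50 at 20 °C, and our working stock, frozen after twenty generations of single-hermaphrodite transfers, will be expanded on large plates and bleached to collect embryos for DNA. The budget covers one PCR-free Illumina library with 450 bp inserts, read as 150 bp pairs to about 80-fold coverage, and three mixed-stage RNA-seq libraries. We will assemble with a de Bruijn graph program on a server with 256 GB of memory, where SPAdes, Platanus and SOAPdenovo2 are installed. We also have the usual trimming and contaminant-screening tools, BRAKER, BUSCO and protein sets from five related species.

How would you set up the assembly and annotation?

Short-read de Bruijn assembly works best when the sample contains essentially one haplotype. Outcrossing Caenorhabditis can be so heterozygous that alleles assemble separately and single-copy genes appear duplicated. Your isolate selfs, however, and twenty single-hermaphrodite transfers should leave about a millionth of its starting heterozygosity at neutral sites. A few regions could persist under selection, but I see little reason for Platanus or haplotig purging.

Bacterial sequence could distort codon usage, but bleaching removes most OP50, and ordinary screening should catch the rest. The PCR-free library limits bias against AT-rich introns. Although SPAdes was designed for small genomes, 80-fold coverage of roughly 100 Mb is only about 8 Gb of reads, which will very probably fit in your memory.

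The risk closest to your question is that repeats longer than the inserts will break contigs, preferentially removing genes with long introns. Most Caenorhabditis introns are short, though, and comparing the same complete orthologues across species limits the effect mainly to the extreme tail of lengths. Nor should the relatives' gene structures be imposed on yours, since BRAKER trains on your genome and mixed-stage RNA-seq should directly support most junctions in conserved genes.

I would go ahead as planned. Trim the reads, assemble with SPAdes in isolate mode using k values of 21, 33, 55 and 77, remove contaminant contigs and assess completeness with nematode BUSCO. Soft-mask repeats, align all three RNA-seq libraries with a splice-aware aligner, and run BRAKER with those alignments and the five protein sets. Then run BUSCO on the longest isoform per gene in each species, and take intron lengths and codon usage from the shared, complete single-copy genes.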